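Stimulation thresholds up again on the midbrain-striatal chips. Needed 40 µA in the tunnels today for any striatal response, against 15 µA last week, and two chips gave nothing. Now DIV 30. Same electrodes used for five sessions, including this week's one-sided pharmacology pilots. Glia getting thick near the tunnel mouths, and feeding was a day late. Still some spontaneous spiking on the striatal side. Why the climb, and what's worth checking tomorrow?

My best bet is poorer electrode coupling from glial overgrowth or wear after repeated stimulation. Axon loss or residual drug could also contribute, and striatal spiking doesn't establish that the midbrain side or its axons are healthy. Tomorrow, check in this order:

1. Record midbrain and tunnel activity, and look for axon beading. Lost spikes plus beading suggest decline, so feed on schedule and retest in 48 hours.
2. Compare impedance and thresholds on used and unused tunnel electrodes. If only used ones are worse, switch electrodes and keep pulses charge balanced. If both need more current despite healthy axons, suspect glia and stimulate deeper inside.
3. If drug-treated chips are worst, wash both sides three times with warm conditioned medium and retest after an hour. If the pilots used TTX on the midbrain side, any left in the tunnels could raise thresholds while sparing spontaneous striatal spiking.

Avoid pushing the current higher. If nothing recovers, run the next batch around DIV 21, with 1 µM AraC briefly once glia establish.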